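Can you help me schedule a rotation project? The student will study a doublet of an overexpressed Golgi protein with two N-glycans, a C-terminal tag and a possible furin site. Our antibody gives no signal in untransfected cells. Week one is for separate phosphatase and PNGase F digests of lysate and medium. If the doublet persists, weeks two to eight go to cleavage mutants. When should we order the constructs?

A cross-reacting band is the obvious fear, but your blank untransfected cells make that unlikely.

What concerns me is that seven weeks hang on two negative tests, each leaving the other's target on the protein. Modifications needn't behave independently: one may restrict access to another, or obscure its effect on migration. If your glycans do that to a phosphate, week one will appear to support cleavage, and the student will mutate the wrong site. This false negative is documented only narrowly, so I can't give you odds.

Order after one more comparison. A doublet that survives each enzyme can still collapse under both, so even demonstrably active phosphatase must be tried after deglycosylation. In week one, split both lysate and medium into mock, two single digests, and PNGase F followed by phosphatase, with identical denaturation and incubations. If only the double digest merges the bands, spend week two checking that signal is conserved and that inactivated phosphatase leaves the pair. If the gap survives complete digestion, order the cleavage constructs then.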